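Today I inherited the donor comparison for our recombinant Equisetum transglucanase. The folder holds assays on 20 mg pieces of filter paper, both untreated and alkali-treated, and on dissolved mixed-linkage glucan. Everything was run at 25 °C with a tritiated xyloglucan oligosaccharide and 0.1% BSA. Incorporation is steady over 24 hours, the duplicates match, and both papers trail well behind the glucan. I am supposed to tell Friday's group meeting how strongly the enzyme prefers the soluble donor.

I cannot call this a preference yet. With so little BSA, the enzyme may be stuck on the fibres within reach of only a few chains, and it could still give steady rates. Something near 3% might lift paper activity sharply and leave the glucan almost unchanged. That expectation rests on limited evidence, so I need curves for our preparation.

My priority is to run 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA on all three substrates, always applying 20 µl per paper piece. If only the papers improve, I will suspect the surface. If everything improves, stabilisation is likelier.

I also need to measure retention at each level. I will leave enzyme on paper overnight, humid and acceptor-free, elute for six hours in buffer, and assay on glucan. Dividing by an identically processed no-paper control gives recovery, which should climb with BSA if adsorption is responsible.

I will present each paper's ratio separately, at the lowest BSA giving near-maximal activity, with that concentration and the temperature stated. Neither ratio will establish intrinsic specificity or behaviour in real walls.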